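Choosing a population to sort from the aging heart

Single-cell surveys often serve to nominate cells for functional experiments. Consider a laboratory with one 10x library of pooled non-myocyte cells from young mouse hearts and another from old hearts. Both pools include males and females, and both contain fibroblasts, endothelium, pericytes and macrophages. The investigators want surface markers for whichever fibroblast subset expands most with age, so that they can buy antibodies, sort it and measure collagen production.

A sorting panel is only as sound as the cluster behind it. The obvious route is to discard mitochondrial, ribosomal, sex and dissociation genes, recluster, and choose the subset richest in old cells. However, age here coincides with library. The ordinary-looking genes Cmss1 and Cdk8 can be elevated across an entire library, helping to create an "aged" subset that no antibody will recover.

First, add Cmss1, Cdk8, Gm42418 and Malat1 to the conventional exclusions, checking the symbols against the annotation. The case against these genes is observational, and some datasets are unaffected, but omitting them from PCA costs little unless they are under study.

Next comes the most important step. Before isolating the fibroblast data, compare old with young separately in fibroblasts, endothelium, pericytes and macrophages. Flag genes moving in the same direction in all four, starting with an absolute log2 fold change above 1. A handful of unrelated genes shifting everywhere suggests an artifact. A coherent program, such as an interferon response, may be real aging and should stay.

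Then select 3,000 variable genes in the fibroblasts, remove the listed and newly identified suspects, and use the top 2,000 remaining for scaling and PCA. Leave the counts intact. Cluster with and without the exclusions, comparing loadings, markers and library composition. A subset worth sorting should persist with coherent markers.

Assign sex from Xist and Y-linked counts, and confirm that the candidate contains both sexes. A cluster from one sex in one library, with stress genes such as Cdkn1a and Fkbp5 recurring in another cell type, may reflect a single animal. Consider removing those cells, and report any removal.

Finally, rank surface markers for the surviving subset, treating the excluded suspects with the same caution in differential expression. Test the panel in independent young and old mice, since these two libraries alone cannot firmly separate age from batch.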